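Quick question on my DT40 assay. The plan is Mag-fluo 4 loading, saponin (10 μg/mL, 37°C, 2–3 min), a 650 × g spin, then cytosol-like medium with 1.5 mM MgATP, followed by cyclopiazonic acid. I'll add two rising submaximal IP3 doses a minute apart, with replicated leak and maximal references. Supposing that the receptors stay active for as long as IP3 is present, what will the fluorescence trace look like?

Mag-fluo 4 reports Ca2+ inside the stores, so fluorescence rises with MgATP and falls during release. Once cyclopiazonic acid stops the pumps, nothing balances efflux. With persistently active receptors, a submaximal dose then sets how fast the accessible stores empty, while the endpoint stays the same.

The main issue is how much Ca2+ remains for the second dose. As rough illustrations, release half-times of 10, 30 and 120 seconds would leave 2%, 25% and 70% of the releasable pool after one minute. Passive leak, typically taking several minutes or longer, adds a slower decline. A fairly effective first dose could thus leave almost nothing to release, and a missing second response would reflect depletion.

IP3 breakdown could produce a plateau, but most of the dose would have to disappear within that minute. Washed DT40 cells at usual densities occupy roughly 1% or less of the assay volume and have lost most soluble enzymes, making this unlikely. Separate stores with very different sensitivities could also produce apparent steps, but some would have to empty within seconds while others barely responded. Ordinary variation in receptor number is more likely to give a curve with a slow tail.

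The trace should therefore rise to a loading plateau, drift down after cyclopiazonic acid, and then fall roughly exponentially after the first IP3 addition, heading towards the same floor as the maximal reference. The second dose will increase the fractional rate of loss, giving a visible downward bend if enough Ca2+ remains and little change otherwise. There should be no staircase of stable intermediate levels. A first dose that releases no more than about a third of the pool in a minute will make both phases visible, with fractional loss remaining above the leak reference between additions.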